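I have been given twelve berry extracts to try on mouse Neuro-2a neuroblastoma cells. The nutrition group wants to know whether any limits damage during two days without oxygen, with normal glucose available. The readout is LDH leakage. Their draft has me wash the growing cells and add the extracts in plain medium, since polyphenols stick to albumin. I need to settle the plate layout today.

LDH leaks out when membranes fail, which here should follow from cells spending ATP faster than glycolysis replaces it. Serum stimulates costly protein synthesis. In plain medium my cells might simply rest and survive, leaving the extracts nothing to rescue.

So I will accept some albumin binding and keep 10% serum throughout. I will gas complete medium with 95% N₂/5% CO₂ for about 15 hours and add it, with extract or vehicle, just before exposure. Percent release will be 100 × (sample − blank)/(maximum − blank), with matching cell-free blanks and Triton-lysed wells for every condition.

I cannot assume Neuro-2a behaves this way. The evidence comes from one human line, labs disagree, and some non-neuronal tumour cells die more under hypoxia when serum is cut. My first plates will therefore cross serum and no serum with hypoxia and air at 24, 48 and 72 hours. I want definite, partial damage.

Cycloheximide at 5 µg/mL should protect. If an extract does too, I will measure translation before anyone credits antioxidant activity.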